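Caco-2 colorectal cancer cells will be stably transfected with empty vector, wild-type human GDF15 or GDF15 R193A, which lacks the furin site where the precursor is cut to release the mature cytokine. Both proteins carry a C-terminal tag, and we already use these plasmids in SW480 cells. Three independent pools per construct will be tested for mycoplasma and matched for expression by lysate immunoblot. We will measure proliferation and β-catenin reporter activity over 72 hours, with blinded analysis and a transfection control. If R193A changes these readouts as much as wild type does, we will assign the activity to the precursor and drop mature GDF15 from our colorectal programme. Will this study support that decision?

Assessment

Dropping mature GDF15 would rest on R193A cells making essentially none of it, so I need to know whether the study shows that.

Clonal quirks and unequal expression seem minor, given three independent pools matched by immunoblot. The tag could affect activity, but it is on both proteins and so would not by itself make the mutant mimic wild type. Caco-2 cells may also make their own GDF15, though that background is shared with empty vector, and an effect above it would still trace to the transgene.

Cleavage is a different matter. Removing a furin site does not make a protein resistant to every protease. Other basic residues remain beside the mutation, and related convertases or extracellular proteases could cut nearby and release an almost identical cytokine. Which enzymes are present depends on the cell line, so using the plasmid in SW480 does not establish its behaviour in Caco-2. The lysate blot would not settle this, because mature GDF15 is secreted. Lysates could show mostly precursor while the mature form accumulates in the medium for 72 hours. Even reduced cleavage might be enough, since two different concentrations give the same response if both saturate it. Equal effects could then arise because both cultures contain mature cytokine, which is the very thing you would be discarding.

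I do not think the study supports that decision yet. I am confident of the gap, though residual cleavage in these cells is only a possibility. I would first immunoblot concentrated conditioned medium from all the Caco-2 pools under reducing conditions, using an antibody to the mature domain and a dilution series of mature standard, so that the forms are separated by size. I would also give empty-vector cells active mature GDF15 across the range found in wild-type medium. Assign the activity to the precursor only if both constructs clearly change the readouts, the mutant releases negligible mature protein, and the added cytokine does nothing.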